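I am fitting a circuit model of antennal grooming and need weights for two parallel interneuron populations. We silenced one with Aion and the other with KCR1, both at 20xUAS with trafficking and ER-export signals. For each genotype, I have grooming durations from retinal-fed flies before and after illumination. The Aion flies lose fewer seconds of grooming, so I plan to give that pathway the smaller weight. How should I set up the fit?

Your weights will inherit any defect present before illumination. Aion with these signals can impair unlit behavior at 20xUAS, so an important pathway could appear weak because part of its output was already missing.

1. Measure unlit grooming in each experimental genotype and its driver-only and effector-only controls, all on retinal. This determines whether the existing data are usable.
2. Where they disagree, rule out light leaks. For Aion, also apply 595 nm light and measure again.
3. If the Aion deficit remains, repeat with 5xUAS at the same landing site. That is where I would start this construct, although the evidence comes from just one larval neuron type. Dividing by an abnormal baseline will not recover the intact circuit's behavior.
4. Keep the validated 20xUAS KCR1 line if its baseline passes. Strong expression is not always harmful, and KCR1 is untested at 5xUAS.
5. Confirm recovery, and benchmark each driver with GtACR1. KCR1 sometimes silences incompletely, which would also shrink a weight.

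Then fit the model to the grooming lost in the verified lines, subtracting any light-induced loss in controls.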